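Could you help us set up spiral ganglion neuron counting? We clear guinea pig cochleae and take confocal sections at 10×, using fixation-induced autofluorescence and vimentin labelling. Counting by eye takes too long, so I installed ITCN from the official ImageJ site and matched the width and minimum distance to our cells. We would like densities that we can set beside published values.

The place you got the plug-in matters most here. That copy reportedly offers no threshold control and operates at 0.0, probably accepting weak intensity peaks as neurons. Even with well-matched size settings, expect about 16 detections for every 10 cells you would mark yourself.

Open the dialog, and if the threshold box is missing, switch to the version from the Center for Bio-Image Informatics at UC Santa Barbara. Enter 0.1. Start from a 17 µm diameter and an 8.5 pixel minimum distance, adapted to your pixel size. Trace Rosenthal's canal in about five mid-modiolar sections per region, and take density as 10,000 × count / area in µm².

Anything already counted at 0.0 that you cannot repeat can be multiplied by 0.63 for a whole-cochlea estimate. Support for that number is slim, so derive your own by having matching areas from every turn counted blind and dividing the hand total by the software total. Finally, state your version, threshold and correction, and find out the same for each paper you compare against.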